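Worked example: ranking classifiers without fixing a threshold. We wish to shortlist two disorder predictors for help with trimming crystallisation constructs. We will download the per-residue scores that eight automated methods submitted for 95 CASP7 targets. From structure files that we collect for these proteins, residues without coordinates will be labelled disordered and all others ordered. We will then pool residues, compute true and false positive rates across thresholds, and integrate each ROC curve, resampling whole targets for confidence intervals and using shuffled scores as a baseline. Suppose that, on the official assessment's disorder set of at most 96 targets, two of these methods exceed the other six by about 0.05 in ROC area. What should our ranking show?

The ranking should put the same two methods on top, ahead of the other six by roughly 0.05 in ROC area, with the shuffled baseline near 0.5.

We are scoring the same submitted predictions with the same statistic, so any change must come mainly from our reference set. Could building it ourselves alter the winners? We have 95 of at most 96 targets, so we lose at most about 1% of the proteins. For one omission to erase a gap of 0.05, that protein would have to supply a large share of all the disordered residues and also strongly favour the two leaders, which is unlikely.

Our labels may also differ in places, because another chain or deposition can resolve a few more residues at a terminus or loop. However, missing coordinates are also the main basis of the official definition, so most labels will agree. All eight methods face the same altered labels, which tends to move their areas together. Reversing the result would take many changes that selectively favour the trailing methods, and nothing in this procedure should produce that.

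The exact areas may shift a little, and closely matched methods may swap places, including first and second. Resampling whole targets, with the same resamples for every method, will show which of those smaller differences are meaningful. The two official leaders should be our shortlist for construct trimming.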